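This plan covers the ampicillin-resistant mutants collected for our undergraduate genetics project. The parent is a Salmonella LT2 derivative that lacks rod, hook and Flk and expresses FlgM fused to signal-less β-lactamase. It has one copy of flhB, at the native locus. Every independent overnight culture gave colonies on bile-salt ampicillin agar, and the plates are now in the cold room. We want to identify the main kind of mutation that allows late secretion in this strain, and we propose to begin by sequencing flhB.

Sequencing flhB first is appropriate. A different starting point is needed when a second expressed flhB copy masks the common recessive mutants. The yield then drops a hundredfold or more, leaving rare survivors such as secY (prl) mutants, which send the reporter through Sec, and mutants with partly defective flagellar export pores. This parent has a single flhB, so recessive changes in it show their phenotype and should far outnumber those classes. We will use ordinary candidate-gene analysis.

1. We will replica-plate onto the same medium to remove background growth, then streak resistant colonies to purity. Each will be labeled by culture, because identical mutations from one culture may be siblings.
2. We will measure each isolate's ampicillin minimum inhibitory concentration alongside the parent, using matched inocula. Only reproducibly more resistant isolates will go forward.
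3. We will amplify and sequence all of flhB, comparing it with our own parent so that existing strain differences are not mistaken for new mutations.
4. We will place each change on the FlhB protein, noting whether it is a substitution, stop or frameshift and whether it affects the cleaved C-terminal domain.
5. We will transduce representative alleles into a fresh parent using a marker near flhBAE. Resistance that travels with the allele will show that an unlinked mutation is not required.
6. We will introduce wild-type flhB into those representatives on a plasmid with a marker other than ampicillin resistance, alongside an empty-vector control. Restored sensitivity will indicate a recessive allele.
7. Any isolate with unchanged flhB will be mapped by linkage or genome sequencing before we assign it a cause.

The report will list each allele, its number of independent origins, its resistance level and its complementation result. Confirmed flhB alleles will be interpreted as changes to the specificity switch that permit late export before hook completion.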